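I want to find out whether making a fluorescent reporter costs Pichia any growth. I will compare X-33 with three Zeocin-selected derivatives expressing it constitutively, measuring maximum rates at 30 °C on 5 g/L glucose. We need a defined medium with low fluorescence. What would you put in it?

Your comparison assumes that the parent is a healthy baseline. Established strains can carry unrelated faults that change how large an experimental effect appears. The stock ceh-17 mutant of C. elegans, for example, sleeps about normally because its genetic background masks a real deficit.

Your parent is sold as wild type, but has an impaired histidine enzyme, His4 C557G, and your derivatives inherit it. Without histidine, you would underestimate their maximum rates. If histidine supply sets the pace for all four, it might also mask the reporter's cost, although that needs testing.

Use 13.4 g/L yeast nitrogen base with ammonium sulfate and without amino acids, in a low-fluorescence version. Add your glucose, 0.4 mg/L biotin, 100 mM potassium phosphate at pH 6.0 and 40 mg/L filter-sterilized histidine. Use this for precultures too, and check that doubling the histidine speeds up neither parent nor derivatives. Keep X-33 as the matched control, but use Y-11430 (CBS7435) for any wild-type figure, since X-33 carries over 70 further mutations from GS115.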